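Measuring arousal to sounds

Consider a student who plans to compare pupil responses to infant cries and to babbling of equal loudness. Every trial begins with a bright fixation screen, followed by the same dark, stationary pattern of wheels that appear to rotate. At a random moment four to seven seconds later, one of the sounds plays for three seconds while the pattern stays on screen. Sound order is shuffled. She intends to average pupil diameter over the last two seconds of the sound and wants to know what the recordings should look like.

A late average can mislead when the conditions being compared are different pictures. When luminance-matched stimuli briefly follow a brighter screen, pupils respond differently by category within the first second, and static motion illusions cause a passing constriction. Skipping that second loses most of the dip and can make the recovery resemble simple dilation.

Here, however, every trial starts with the same display, and the sound arrives unpredictably several seconds afterwards. Whatever the wheels do to the pupil at onset, they do in both conditions. No early difference between cries and babbling exists at picture onset to be lost, so the ordinary analysis applies.

1. Mark blinks and tracking losses, interpolate short gaps, and reject badly affected trials by a rule set in advance.
2. Align each recording to the start of the sound.
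3. Take the mean diameter over the 500 ms before the sound as that trial's baseline, and subtract it.
4. Average the corrected diameter from one to three seconds after the sound begins.
5. Average these scores within each listener for each kind of sound.
6. Compute each listener's cry score minus their babbling score, and report the mean difference with its confidence interval and a plot of the traces.

The student should expect a large overall widening after the screen darkens, possibly interrupted by a brief dip. Apart from noise, the two conditions should overlap until the sound starts. Any remaining adjustment to the darker screen affects both alike, because they share the same range of delays. If cries are more arousing, their trace should then rise above the babbling trace.

She should keep the planned late window and use it as her measure of the response to the sounds.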